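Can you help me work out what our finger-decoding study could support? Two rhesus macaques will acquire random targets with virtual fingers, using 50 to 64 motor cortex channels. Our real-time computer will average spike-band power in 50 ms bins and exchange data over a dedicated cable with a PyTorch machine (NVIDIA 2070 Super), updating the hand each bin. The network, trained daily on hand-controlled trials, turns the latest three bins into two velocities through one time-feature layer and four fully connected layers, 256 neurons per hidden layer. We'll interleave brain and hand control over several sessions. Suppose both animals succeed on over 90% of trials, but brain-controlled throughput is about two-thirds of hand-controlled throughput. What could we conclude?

From the monkey's side, a target appears, he tries to move, and the virtual fingers respond every 50 ms using the last 150 ms of activity. Could he be waiting on the second computer? A network this small and a dedicated cable should need roughly a few milliseconds, whereas delays would have to approach a bin to matter much. Your timestamps can confirm that. The lag from binning is part of the decoder's real performance and belongs in the result.

Over a session he becomes less thirsty and must readjust at each switch. However, interleaving spreads motivation across both modes, and daily training limits recording drift. At equal target difficulty, your gap means taking about 50% longer, which brief readjustment is unlikely to explain across sessions in two animals.

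He may also keep moving his own fingers under brain control, so the recorded activity can include sensory feedback. The virtual hand is still driven entirely by cortical signals, so this leaves your comparison intact, although it limits extrapolation to paralysis.

You could conclude that a compact, daily trained network using 50 to 64 channels of spike-band power supports reliable real-time control of two finger degrees of freedom in two able-bodied macaques, with over 90% success at about two-thirds of their hand-controlled throughput. Those figures are compatible, since success measures finishing before the timeout while throughput also measures speed. Report each animal's ratio with the target size, hold time and timeout. Claiming an advantage over another decoder would require a direct comparison.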